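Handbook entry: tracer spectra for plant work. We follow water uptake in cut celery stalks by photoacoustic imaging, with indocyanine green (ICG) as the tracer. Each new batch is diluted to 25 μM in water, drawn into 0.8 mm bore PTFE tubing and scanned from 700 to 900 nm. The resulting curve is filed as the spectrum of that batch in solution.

Do not file the curve unchecked. Aqueous ICG adsorbs to PTFE and apparently aggregates there, so expect a peak roughly 20 nm too red and more nearly equal bands. Pulse-energy correction cannot undo this.

1. Prepare copper and nickel sulfate at the tracer's peak absorbance, and record all three cuvette spectra. The salts provide stable references.
2. Scan all three and water together in identical, evenly lit tubes, so that they share any instrument error.
3. Inspect the cross-sections first, because averaging hides the best clue. A tracer ring beside filled sulfate discs indicates adsorption. Rings in every absorber suggest detector bandwidth or reconstruction.
4. Average each whole tube and subtract the background to obtain S(λ). Including the wall captures bound dye.
5. Calculate P(λ) = S(λ) × A_copper(λ) / S_copper(λ), where A is cuvette absorbance, to cancel the scanner's response.
6. Confirm that nickel matches its cuvette spectrum, since copper matches automatically.

If nickel passes but the tracer is ringed and shifted, try another tube material and require a filled disc and cuvette agreement before filing. The shift's size rests on limited evidence, so never simply subtract it.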